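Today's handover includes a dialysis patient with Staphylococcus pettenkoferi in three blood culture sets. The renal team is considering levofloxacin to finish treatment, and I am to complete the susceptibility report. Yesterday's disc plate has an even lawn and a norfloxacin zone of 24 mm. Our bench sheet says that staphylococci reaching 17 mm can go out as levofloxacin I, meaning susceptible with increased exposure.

Before I sign, what would an ordinary isolate of this species look like? It would give around 36 mm. Mine is therefore 7 mm over the cutoff but 12 mm short of normal, and the second comparison worries me. Isolates with gyrA and parC mutations can resist levofloxacin while still giving zones in the low to middle twenties. The bench sheet would let them through.

I need a measured levofloxacin MIC, which would be worth considering for a bloodstream infection anyway. I will tell the team that the result is pending and set up broth microdilution. Using EUCAST version 15, I will call it I if it exceeds 0.001 but not 1 mg/L, and resistant if it is higher. A resistant value contradicts the disc, so I will check it by gradient strip and report it once confirmed. If we cannot test, I will write "not determined" and give the reason.

I should not jump straight to resistant, either. Little evidence exists for this species, and a reduced zone only tells me to measure.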